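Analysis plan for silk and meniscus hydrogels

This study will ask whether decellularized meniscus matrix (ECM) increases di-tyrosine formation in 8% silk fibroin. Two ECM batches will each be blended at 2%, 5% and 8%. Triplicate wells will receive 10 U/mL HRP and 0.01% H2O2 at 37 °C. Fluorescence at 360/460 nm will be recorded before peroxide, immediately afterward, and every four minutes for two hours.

The conventional analysis would subtract initial readings or no-peroxide controls. Both overlook the reaction-driven decline in ECM background, which lasts around ten minutes and increases with peroxide. We will therefore proceed as follows.

1. Every batch and concentration will have ECM-only wells receiving both reagents. Silk-only wells and HRP-free ECM drift controls will run alongside them.
2. Each averaged ECM-only trace will define its own minimum, tmin, because existing evidence on timing is limited.
3. ECM gain will be E(t) = F(t) − F(tmin), from tmin onward, with D = F(0) − F(tmin) tabulated separately. Batches without a dip will receive ordinary subtraction.
4. Silk and blend gains, S(t) and B(t), will be F(t) − F(0). F(0) will be the pre-peroxide reading, or the next reading if dilution matters.
5. We will plot B(t) beside S(t) + E(t) without presuming additivity. An excess may represent either preserved background or additional crosslinks.
6. Differences will be declared unresolved if adding D to blend plateaus alters the conclusion.

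Gelation will be verified independently by tube inversion.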